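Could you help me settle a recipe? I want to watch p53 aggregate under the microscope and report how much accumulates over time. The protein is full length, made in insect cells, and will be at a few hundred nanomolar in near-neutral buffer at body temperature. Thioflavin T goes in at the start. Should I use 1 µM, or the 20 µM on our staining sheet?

A quick run with the staining recipe would understate how much your protein aggregates. When dilute p53 of this type assembles in 10 or 20 µM ThT, less aggregation is detected, so the extra dye works against your measurement. At 1 µM you can see individual aggregates without significantly changing their formation, and that dose is sufficient for 100 nM to 1 µM protein.

Prepare a dye-only blank, hold the camera settings constant through the time course, and start every reaction with ThT at a final concentration of 1 µM.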